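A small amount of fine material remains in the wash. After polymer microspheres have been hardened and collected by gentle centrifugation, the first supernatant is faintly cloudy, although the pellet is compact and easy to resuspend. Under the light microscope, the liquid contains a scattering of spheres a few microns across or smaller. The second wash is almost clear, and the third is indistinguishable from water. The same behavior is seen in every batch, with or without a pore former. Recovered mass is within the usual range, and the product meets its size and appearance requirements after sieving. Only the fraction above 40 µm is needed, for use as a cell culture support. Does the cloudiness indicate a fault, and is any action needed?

No, the cloudiness does not indicate a fault, and no corrective action is needed. Emulsification always produces a range of droplet sizes, including tiny satellite droplets formed as larger ones break apart. These harden into the fine spheres seen under the microscope.

Settling speed scales with the square of diameter, so a 4 µm sphere sediments about a hundred times more slowly than a 40 µm sphere of the same density. Gentle centrifugation therefore leaves the fines suspended. They scatter light strongly for their weight, which explains why the liquid looks cloudy while recovery remains normal.

Continue with the same three washes and sieving, and discard the supernatants by the usual waste route. Removing the fines is useful for a cell culture support, since the smallest can be taken up by cells. Spinning harder would only collect unwanted material and could make the pellet difficult to resuspend. A line in the procedure stating that a faintly cloudy first wash is expected will save the next operator from wondering.

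The matter would only deserve another look if the cloudiness began to persist through later washes, recovery fell, or the supernatant contained fragments or spheres of product size.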